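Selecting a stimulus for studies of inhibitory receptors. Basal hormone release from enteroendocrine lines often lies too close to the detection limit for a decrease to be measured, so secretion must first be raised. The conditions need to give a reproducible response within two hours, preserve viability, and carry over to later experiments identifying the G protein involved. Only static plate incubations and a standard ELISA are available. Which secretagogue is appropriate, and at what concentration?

Start with 300 nM phorbol 12-myristate 13-acetate (PMA) in buffer containing 1 mM glucose. In GLUTag cells this raises secretion severalfold over two hours and is spared by the Gq inhibitor YM-254890. The usual stimulus, 10 µM forskolin plus 10 µM IBMX, gives a response that YM itself suppresses, which could hide a rescue later. Other lines may differ, and PMA can mask inhibition, especially constitutive inhibition, so run one pilot:

1. Wash cells at 70 to 80% confluence twice, then incubate at 37 °C in HEPES-buffered saline with 0.1% BSA and matched DMSO. Add a DPP-4 inhibitor if measuring active GLP-1.
2. Compare basal wells with PMA alone and with your agonist, 100 nM somatostatin or 100 nM YM (30 minute pretreatment).
3. Look for at least twice basal release, clear receptor inhibition, no drop with YM and unchanged viability.

Forskolin/IBMX still suits Gi/o testing with pertussis toxin (100 to 200 ng/mL overnight), but Gq conclusions drawn with it need genetic confirmation. Choose the lowest effective dose of 1, 3 or 10 µM forskolin, raising IBMX to 100 µM if stimulation is weak. Give every G protein inhibitor its own stimulated control without receptor agonist.

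If PMA masks inhibition, or for receptors thought to act on calcium channels or exocytosis, 30 to 50 mM KCl, replacing equimolar NaCl, is a useful alternative to pilot the same way. Glutamine at 10 mM is more physiological, but generally gives a smaller window.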